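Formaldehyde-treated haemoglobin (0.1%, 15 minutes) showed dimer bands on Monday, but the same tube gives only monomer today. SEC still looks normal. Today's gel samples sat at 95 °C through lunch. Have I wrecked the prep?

Almost certainly not. Formaldehyde cross-links reverse with heat, and a lunchtime at 95 °C is plenty to undo them, so you have probably lost only those gel samples. The normal SEC is reassuring about the stock, although it cannot confirm cross-linking because untreated haemoglobin also assembles under native conditions.

Take two fresh aliquots from the tube and add SDS sample buffer. Leave one at room temperature or 37 °C for 10 to 15 minutes, and heat the other at 95 °C for 30 minutes. Run them on a 15% or gradient gel beside untreated haemoglobin given the same gentle treatment, matching Monday's loading and reducing agent. A band near 32 kDa in the gently treated cross-linked lane, collapsing to about 16 kDa with heating, settles it. The untreated control matters because haemoglobin can show a little dimer even without cross-linker.

If the dimer is missing from the gentle lane too, the links may have reversed in storage, particularly if the tube has been warm. Check that the monomer band is as strong as Monday's, since a faint dimer is easily lost with lighter loading or staining. If it really has gone, treat a fresh aliquot with 0.1% formaldehyde for 15 minutes in phosphate or HEPES, quench with about 125 mM glycine or Tris, and desalt. Keep it cold and use it within a day or two, or freeze aliquots. Should you need links that survive boiling, BS3 is a good substitute.

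If the dimer is back, carry on with the prep and skip the boiling for future gels.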